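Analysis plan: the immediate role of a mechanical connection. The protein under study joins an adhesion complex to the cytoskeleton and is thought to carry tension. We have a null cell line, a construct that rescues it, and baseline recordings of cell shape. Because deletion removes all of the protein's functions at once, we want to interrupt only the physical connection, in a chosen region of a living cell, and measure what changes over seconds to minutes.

Most people would begin by inserting PhoCl or PhoCl2c and trusting tension to separate the cleaved halves. That is unsafe, because these inserts can leave cells spread even under potentially damaging violet light. The evidence is limited to talin, and the reason is unknown. We will use the noncovalent AsLOV2-Zdk2 pair, which bears comparable loads for minutes in darkness and releases at a few hundred times lower intensity.

1. We will estimate the fraction of links surviving a load of duration t as exp(−t/lifetime), taking about 170 seconds at 11 pN or 75 seconds at 16 pN. These values do not transfer to other dimers. Sustained loads near 20 pN, or a need for permanent severing, may rule out the design.

2. At an insertion-tolerant site, we will divide the protein into N-terminal fragment–mCherry–AsLOV2 and Zdk2–YPet–C-terminal fragment.

3. We will use V416L, because slow rebinding keeps links open between pulses at little cost in strength. Wild type is reserved for recovery experiments, and I427T is excluded because it reconnects too fast.

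4. The two chains must restore function together in unlit null cells, and each must fail alone.

5. Recording will use 514 and 561 nm. Light at 488 nm would trigger release.

6. The target region will receive repeated 458 nm pulses, initially about 3 mW/cm² with four scan iterations. Weak responses will prompt shorter intervals, within exposures that leave controls unchanged.

7. A light-insensitive version combining C450A, L514K, G528A, L531E and N538E will be illuminated identically and should show no response.

8. We will measure separation of the two colors and area relative to baseline, checking that unlit adhesions remain. This direct check matters because the approach has been established for only two proteins in cultured cells.

Both load and split position shape the outcome. We will therefore reconsider the site and test V416L under applied stress before concluding that the connection is unneeded.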